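Seeing few dividing stem cells after a large barium chloride injection, you might decide that muscle is slow to begin repair. But the injection itself kills many of those cells and delays the rest. Later regeneration looks normal enough to conceal the loss.

Streptozotocin sets a similar trap. At one concentration it picks off the insulin-producing cells of a cultured islet, while a modest increase kills their neighbours too, for unresolved reasons. In each case, a familiar tool is trusted beyond what the tissue tolerates.

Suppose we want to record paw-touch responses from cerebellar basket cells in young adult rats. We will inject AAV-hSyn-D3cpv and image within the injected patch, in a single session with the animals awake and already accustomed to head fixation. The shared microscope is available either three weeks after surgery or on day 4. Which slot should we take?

Ask what the cells must endure before we measure them. Days of expression stand in for injected volume or drug concentration, and basket cells for the unintended casualties. If injury builds up, the late slot will make touch responses seem scarce. Here, however, exposure keeps growing after a single injection, so the date is what we must control.

In mice, limited evidence shows these interneurons to be bright by days 3–4 and usable only until about day 6, or day 12 with mannitol. For rats, that is a suspicion to test. Provisionally take day 4, and first run a pilot with stacks of the same cells every two days from day 3. It should reveal when brightness suffices and whether axons bead, somata swell or cells vanish. Set the deadline two to three days before any such change, and plan surgery and recovery backward from it.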